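Vowel-clamping software is meant to remove the small variations that speakers hear in their own voices, to test whether they rely on them. Much of the variation gets through, probably because tracking and filtering are imperfect. Unchanged speech therefore doesn't show that hearing is unnecessary.

Similarly, E. coli lacking an enzyme that supplies a surface sugar still leak potassium when given colicin N, an antibacterial protein that needs that sugar. Possibly a little receptor remains.

In each, something looks dispensable although it may never have been fully removed.

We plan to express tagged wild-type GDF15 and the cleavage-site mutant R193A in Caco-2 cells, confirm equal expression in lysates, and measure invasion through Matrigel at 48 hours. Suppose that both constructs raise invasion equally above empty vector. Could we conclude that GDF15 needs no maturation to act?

That inference treats a disabling change as total, when a remnant can sustain a response. The mutation corresponds to the clamp or deletion, mature protein to what gets through, and invasion to the unchanged behaviour. Maturation could falsely appear unnecessary.

The conclusion would not follow. R193A resists processing in SW480 but still gives mature-sized protein in Caco-2, possibly via a second motif at residues 209–212. Before interpreting such a result:

1. Scan the whole precursor, mature domain included, for two arginines separated by two residues.
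2. Blot reduced medium from empty vector, wild type and mutant in each host, including SW480. Lysates show mostly precursor regardless.
3. Divide the 12–15 kDa signal by the sum of that and the 35–40 kDa signal.
4. Credit the precursor only where this fraction is negligible. Otherwise, change the line or construct.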